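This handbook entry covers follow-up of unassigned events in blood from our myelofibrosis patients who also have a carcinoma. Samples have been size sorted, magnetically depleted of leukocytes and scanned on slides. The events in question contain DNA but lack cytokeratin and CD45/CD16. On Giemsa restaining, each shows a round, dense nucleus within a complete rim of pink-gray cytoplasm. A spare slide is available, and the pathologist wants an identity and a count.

The usual approach is to suspect erythroblasts and confirm with a lineage antibody. Its weakness is that it assumes whole cells, whereas this enrichment can leave a background led by bare nuclei, which need concanavalin A staining. Here every event has visible cytoplasm, so the assumption holds. Proceed as usual.

1. Stain the spare slide for DNA, cytokeratin, CD45/CD16, glycophorin A and CD41, because morphology alone only suggests the lineage.
2. Set thresholds with matched controls, because fixation and autofluorescence affect the baseline.
3. Score nucleated cells with glycophorin A and no other marker as erythroblasts. Requiring a nucleus excludes mature red cells.
4. Ignore specks of CD41, since these are adherent platelets. A megakaryocyte needs a continuous outline and suitable morphology.
5. Divide the erythroblast count by the milliliters of blood the slide represents, so that draws can be compared.
6. Leave other patterns among these events unassigned, since a tumor cell can lack cytokeratin.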